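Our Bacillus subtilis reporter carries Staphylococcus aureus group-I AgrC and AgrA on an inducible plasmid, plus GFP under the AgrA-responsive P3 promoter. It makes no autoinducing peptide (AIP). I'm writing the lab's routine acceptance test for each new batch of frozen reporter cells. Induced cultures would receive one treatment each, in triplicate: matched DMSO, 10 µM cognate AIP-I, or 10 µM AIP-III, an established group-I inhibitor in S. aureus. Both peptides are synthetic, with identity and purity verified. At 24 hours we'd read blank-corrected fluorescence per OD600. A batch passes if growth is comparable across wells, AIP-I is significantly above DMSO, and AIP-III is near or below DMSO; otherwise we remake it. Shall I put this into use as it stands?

Let's see what could make a good batch fail. DMSO is matched, the inducer is common to all wells, and the growth criterion covers toxicity. The peptides are verified, so a mix-up is unlikely. Their thiolactones can hydrolyse over 24 hours, but GFP is long-lived, so I'd still expect AIP-I to give a clear signal.

What is AIP-III doing, though? These cells make no AIP, and each well gets one treatment, so it has no agonist to compete with. That well really asks whether AIP-III has any activity of its own. It is a close relative of AIP-I that binds the same receptor, and inhibiting in S. aureus doesn't require it to be completely inactive. A weak partial agonist would also inhibit there, by displacing a stronger one.

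Would slight activity show up here? AgrC and AgrA are expressed from an induced plasmid in a different membrane, so their abundance and coupling needn't match the native system. At 10 µM, the peptide will probably saturate the receptor, and GFP has a day to accumulate over a baseline with no AIP. Even weak activation could then put AIP-III well above DMSO in perfectly good cells. I can't say that it will, but nothing you've described excludes it. And if that is a property of the strain, every remake would fail for the same reason.

Adding both peptides together would test inhibition, but that needs its own dose finding. For a frozen batch, you mainly need to know that the cells grow and respond, which the other two treatments already show.

So I wouldn't adopt it as written. Remove the AIP-III requirement, and pass batches on comparable growth and clear AIP-I induction over DMSO.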